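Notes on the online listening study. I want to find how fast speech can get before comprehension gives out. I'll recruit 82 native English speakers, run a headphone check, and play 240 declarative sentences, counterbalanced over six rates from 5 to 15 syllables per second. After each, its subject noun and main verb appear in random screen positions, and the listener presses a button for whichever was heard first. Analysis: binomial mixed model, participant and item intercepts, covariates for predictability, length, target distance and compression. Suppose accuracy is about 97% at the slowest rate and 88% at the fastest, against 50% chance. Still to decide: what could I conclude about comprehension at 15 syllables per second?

The obvious reading is that 88% is far above chance, so comprehension largely survives at 15 syllables per second and the limit lies at some faster rate.

But 50% is the right baseline only if the two displayed words give no clue to their order. In English declaratives, the subject almost always precedes the main verb. Someone shown "farmer" and "carried" can pick the noun and be right with the sound off. That shortcut would work on nearly every trial, and 240 trials give ample opportunity to notice it. Random screen positions and counterbalanced rates do not remove it, and the covariates cannot separate it from listening.

The nine-point drop suggests that the audio affects responses, but it does not reveal how much was understood. Listeners who understood nothing at the fastest rate and usually chose the noun could score 88%.

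I need to change the task before recruiting. I could choose word pairs whose order cannot be predicted, with each order correct equally often, although that would mainly test word recognition and order memory. For comprehension, I should ask who did what to whom in reversible sentences, counterbalancing the roles, and confirm that a group given no audio scores near 50%.

As designed, the study would support no conclusion about comprehension at 15 syllables per second, because the same score could occur whether it was intact or gone.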